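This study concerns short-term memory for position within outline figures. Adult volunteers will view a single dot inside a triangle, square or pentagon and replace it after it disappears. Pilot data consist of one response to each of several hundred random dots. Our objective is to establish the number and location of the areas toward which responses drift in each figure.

The primary outcome will be the full response density after serial reproduction. Prototype fits will not determine the count, because assigning one point per quadrant or corner presupposes it and can merge neighboring regions.

For each figure, 500 chains will begin at uniformly random positions. Exposure and delay will each last one second, and the figure will shift randomly before the response. Each response will become a new participant's stimulus, allowing weak shared biases to accumulate. We will run 20 iterations, adding more until the distribution stabilizes.

Endpoints will be smoothed with a Gaussian kernel of 0.025 of image size. We anticipate graded concentrations along edges and near vertices, and will report their position, strength and elongation. A peak must persist in both halves of the chains and under narrower and wider kernels.

Filler trials will test carryover, and within-person chains will test shared priors. Claims of attraction will require neighboring errors to align above chance, with precision measured separately by same-or-shifted judgments. Every count will state its viewing conditions and kernel width.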